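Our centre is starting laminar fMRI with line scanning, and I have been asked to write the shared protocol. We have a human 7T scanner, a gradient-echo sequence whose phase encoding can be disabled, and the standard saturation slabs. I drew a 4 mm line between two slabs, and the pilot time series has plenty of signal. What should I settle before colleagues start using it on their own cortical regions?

You need to establish where that signal comes from. A slab's transition zone grows with its thickness and shrinks with the pulse's time-bandwidth product. Slabs that cover a head can therefore leave a line several times broader than the one you drew, contaminating every depth with neighbouring tissue.

First, restore phase encoding, keep the functional timing and collect an unsaturated reference.

Second, image a series of gaps, beginning at or a little above +4 mm. Put the slab centres at ±(T + G)/2, where T is thickness and G is the signed gap. Work downwards, and use negative values, meaning overlap, only while the centre has enough signal. Even a positive gap can cost about a third of it. Your scanner may give 7–9 mm straight away or need overlap to get there. Nobody has established why systems differ.

Third, average about ten profiles across each line. Extract the full width at half maximum, the fraction of centre signal retained, and outside signal divided by total signal. Define "outside" by both the measured and intended widths, because a broad line looks deceptively clean against its own width.

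Fourth, adopt the narrowest setting with acceptable temporal SNR and put its measured width in the protocol. Expect 6–9 mm, which suits broad activation in cortex that stays flat that far. Forcing 4 mm loses too much signal.

Colleagues with smaller targets will need a pulse programmer to build four Shinnar–Le Roux bands, which can achieve about 4 mm:

| Pair | Thickness | Time-bandwidth product | Duration | Flip angle |
|---|---|---|---|---|
| Inner | 15 mm | 19 | 7.8 ms | 110° |
| Outer | 120 mm | 2.7 | 3.8 ms | 120° |

Separate the inner pair by 3 mm and keep the outer pair's edges well back. Use root flipping to limit peak power and a TR near 250 ms to manage SAR.

Finally, require a saturated, phase-encoded image at every visit to confirm width, centring and fat suppression.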